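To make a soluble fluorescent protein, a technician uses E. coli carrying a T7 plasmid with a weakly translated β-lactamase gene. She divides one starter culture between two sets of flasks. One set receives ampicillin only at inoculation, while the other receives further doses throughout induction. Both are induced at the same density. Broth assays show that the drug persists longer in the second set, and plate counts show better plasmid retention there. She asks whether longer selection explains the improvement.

Longer drug survival can mislead when it comes from lowering β-lactamase expression. Such a change both preserves ampicillin and reduces the burden of making the marker, so the constructs must be compared without antibiotic before selection gets the credit. Here, however, every flask came from one starter and carries the same marker. Only the dosing differs, and without ampicillin the two treatments would be identical. The technician can make the ordinary comparison.

First, use samples taken at induction, every few hours afterward, and overnight. The intermediate samples matter because plasmid-free cells may take over both sets once dosing stops.

Second, spread suitable dilutions on plain and selective agar. Choose a drug concentration that kills the plasmid-free host while allowing carriers to plate fully. For a weak marker this may be 20 µg/mL, since 100 µg/mL can kill carriers.

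Third, correct for dilution and divide the selective count by the plain count to obtain retention. At each time, subtract retention in the single-dose flasks from retention in the replenished flasks. Judge that gain against the variation among replicates.

Fourth, read from the broth assays how long ampicillin remained above the host's minimum inhibitory concentration in each set. Use measured concentrations, including samples taken just before each new dose. A half-life is a poor guide because the amount of enzyme changes as the culture grows.

Finally, compare the two time courses. The retention gap should open after the single dose has stopped being inhibitory, while the extra doses are still suppressing plasmid-free cells. With that agreement, she can report that replenishment improved retention by prolonging selection. The conclusion applies to this plasmid and dosing schedule, and any claim of higher protein yield requires a separate measurement.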